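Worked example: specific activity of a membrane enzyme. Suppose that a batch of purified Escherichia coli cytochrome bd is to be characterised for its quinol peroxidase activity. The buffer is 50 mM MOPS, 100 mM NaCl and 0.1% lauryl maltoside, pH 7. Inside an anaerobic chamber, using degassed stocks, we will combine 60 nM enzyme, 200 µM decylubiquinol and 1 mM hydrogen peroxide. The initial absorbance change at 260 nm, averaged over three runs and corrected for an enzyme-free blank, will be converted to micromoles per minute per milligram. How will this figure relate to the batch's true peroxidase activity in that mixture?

The signal at 260 nm reports quinol oxidation without identifying the oxidant, and cytochrome bd is an efficient oxidase. Any stray oxygen would therefore inflate the apparent peroxidase rate, and an enzyme-free blank would not correct for it.

How much oxygen is available, though? Air-saturated buffer holds roughly 250 µM, whereas buffer equilibrated with a chamber atmosphere of a few parts per million holds only nanomolar amounts. Even if imperfect degassing left 1 µM, this could oxidise just 2 µM quinol, or 1% of the supply. That is about 17 oxygen molecules per enzyme, which would be consumed within seconds, around the time of mixing, and the chamber offers almost nothing to replace them. Peroxide, at 1 mM, is a thousand times more plentiful. Stray oxygen cannot sustain a meaningful slope, while the blank removes the direct chemical reaction between quinol and peroxide.

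The figure should therefore be a good estimate of the batch's true peroxidase activity in this mixture, within ordinary measurement error. Divide the corrected slope by the path length and the quinone-minus-quinol extinction coefficient, then by the protein concentration. One quinol is oxidised per peroxide reduced. Taking roughly 100 kDa for the enzyme, 60 nM is about 0.006 mg/mL, so each 6 µM per minute corresponds to about 1 µmol per minute per milligram at these substrate concentrations.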